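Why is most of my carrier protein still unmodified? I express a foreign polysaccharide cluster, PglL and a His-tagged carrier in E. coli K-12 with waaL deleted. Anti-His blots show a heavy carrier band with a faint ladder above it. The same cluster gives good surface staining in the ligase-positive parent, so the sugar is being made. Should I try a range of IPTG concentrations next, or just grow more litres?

K-12 makes no O-antigen, yet it retains O-antigen genes that can suppress foreign glycosylation even without waaL. First quantify conversion on an unsaturated blot as ladder signal divided by ladder plus unmodified carrier. Some systems convert well with those genes present. If yours is low, try deleting wbbH through wbbL, keeping wecA, before tuning IPTG. With PglL and Klebsiella O2 galactan, this can turn mostly bare carrier into mostly conjugate and give roughly tenfold more sugar. Other systems may differ, so compare conversion and conjugate sugar per litre in both hosts under identical conditions.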